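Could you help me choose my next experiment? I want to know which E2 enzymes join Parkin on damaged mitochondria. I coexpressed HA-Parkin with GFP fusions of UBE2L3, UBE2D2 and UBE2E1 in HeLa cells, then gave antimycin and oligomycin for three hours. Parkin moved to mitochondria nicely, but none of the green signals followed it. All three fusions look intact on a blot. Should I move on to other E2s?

Diffuse signals like yours arise even with true partners, because an E2 binds briefly, hands over its ubiquitin and leaves. Keep your candidates and trap that contact.

1. Coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. The mutation blocks ubiquitin transfer, and binding between the two multivalent proteins builds foci. Oligomeric Ash also lets inactive Parkin accumulate through phospho-ubiquitin binding, which HA-tagged C431A does poorly.
2. Keep each E2's catalytic cysteine, because loaded ubiquitin stabilizes binding.
3. Image before and after depolarization, since some fusions are nuclear or punctate at baseline. For each cell, divide the green intensity overlapping a mitochondrial marker by total green intensity, and look for a rise after treatment.
4. Run Azami-Green alone and binding-defective UBE2L3 F63R as negative controls.
5. Verify that each hit loads ubiquitin, then test it with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions.

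The last step matters because foci show only binding, and some recruited E2s support little ubiquitination.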